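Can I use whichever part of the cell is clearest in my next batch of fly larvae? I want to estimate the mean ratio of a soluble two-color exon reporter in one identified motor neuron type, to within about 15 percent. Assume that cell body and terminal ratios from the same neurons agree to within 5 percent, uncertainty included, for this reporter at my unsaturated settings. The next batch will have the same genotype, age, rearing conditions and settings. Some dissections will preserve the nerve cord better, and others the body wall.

Yes, you can use the clearer compartment in each larva.

Mixing sites causes trouble when the reporter reads differently at each. That happens with reporters for mutually exclusive cacophony exons in larval motor neurons, where the dominant exon wins by more in terminals than in cell bodies. An average then depends partly on how many measurements come from each place. The shift is not universal, though. A reporter for the same gene's skippable exon 34 does not show it.

What settles your case is the agreement between the two sites for your own reporter, neuron type and settings. Even switching from all cell bodies to all terminals would move your mean by no more than about 5 percent, comfortably inside your tolerance. Your next batch keeps the conditions under which that agreement holds, so you can proceed in the ordinary way.

First, confirm the neuron's identity in each preparation, and pick its cell body or its terminals according to which is better preserved.

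Second, acquire both channels at your established settings, making sure that neither saturates.

Third, outline the same region in both channels, leave out any aggregates, and subtract background as you normally do.

Fourth, divide one exon's signal by the other's, keeping the same exon in the numerator throughout. Write down the compartment alongside the ratio.

Fifth, reduce the measurements to one value per larva. If both sites are usable, you can average them, but they still count as one animal.

Last, calculate the mean and its confidence interval across larvae, using enough animals to reach your target precision.

There is no reason to discard a good body wall because its nerve cord tore, or the reverse. Image whichever site survives best and pool the batch.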